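Dear student,

How can more enzyme extract give less activity? It happens when DNA repair enzymes in crude nuclear extract are offered a little immobilized DNA. Other proteins in the extract probably cover the DNA, so an active sample looks feeble while purified enzyme works perfectly. A standard cannot reveal interference from substances that it never meets. Keep that in mind as we turn to your plan.

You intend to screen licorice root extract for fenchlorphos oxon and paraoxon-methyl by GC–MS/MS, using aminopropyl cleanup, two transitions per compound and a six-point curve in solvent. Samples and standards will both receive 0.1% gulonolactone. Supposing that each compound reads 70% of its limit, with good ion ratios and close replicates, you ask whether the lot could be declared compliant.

Your standards also lead a sheltered life. They correspond to the purified enzyme, and the licorice constituents that survive cleanup correspond to the extra proteins. The chemistry differs, but if those constituents lower the response, you could release a failing lot with every ion ratio in order.

People expect oxons to read high in matrix. In a ginseng, ginger and Japanese pepper extract, however, these two can read about half their true level, even with gulonolactone on both sides. The protectant helps some pesticides, but combined with matrix it may itself suppress these. For licorice this is only a suspicion, though it would turn your 70% into 140%.

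I would hold the lot. Spike cleaned licorice extract around the limit, subtract the unspiked response, and compare with solvent standards in triplicate, with and without protectant. If the spikes fall short, requantify by standard addition, and require 70–120% recovery of an independent spike at the limit before signing anything.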